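It is tempting to call a DNA binding site strain-specific when a bacterial regulator is detected there in only one of two strains. But inducing more regulator can reveal the site in both, probably because one strain keeps less of it in the active form. A dose sufficient for the stronger case disguises a difference of degree as one of kind.

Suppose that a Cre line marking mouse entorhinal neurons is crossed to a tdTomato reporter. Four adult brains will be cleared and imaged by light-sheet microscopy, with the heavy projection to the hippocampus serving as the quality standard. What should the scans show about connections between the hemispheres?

Here too, the strongest responder sets the standard. The hippocampal bundle resembles the more active strain, and any scattered crossing fibers the less active one. The scans may show no crossing and so suggest a purely one-sided population. That remains a suspicion for this preparation, although Ai14 can miss layer 6b's callosal pathway outright.

The heavy projection cannot certify an empty commissure. Before reporting absence, inject a strongly expressing Cre-dependent GFP virus, including large injections, and allow three to four weeks. Inject only one side, because extra brightness alone cannot separate incoming from local branches. Examine the opposite entorhinal cortex and hippocampus even if no fiber is seen at the midline.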